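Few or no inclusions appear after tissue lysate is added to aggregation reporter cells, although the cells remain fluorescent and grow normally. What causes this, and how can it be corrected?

Most often, too little seed is reaching the cytoplasm. Healthy, fluorescent cells make toxicity and lost expression unlikely. To find the cause, run sonicated fibrils of the matching protein alone and spiked into your lysate, alongside a known positive tissue.

- If fibrils also fail, suspect delivery. Complex the sample with about 0.5 to 1 µl of Lipofectamine 2000 per well of a 96-well plate for 20 minutes, and add it to cells at around 60% confluence. If that fails, try fresh fibrils and an earlier passage.
- If fibrils work in both conditions, the lysate probably has too few seeds. Confirm pathology in that region, sonicate a 10% homogenate in PBS, spin gently and titrate 1 to 20 µg of protein per well. Hard spins and filters remove seeds, while a washed sarkosyl-insoluble pellet concentrates them.
- If only the spiked fibrils fail, the lysate is inhibitory. Dilute it, or pellet and wash the aggregates.
- If enriched, pathology-rich tissue still fails, the reporter may not suit the strain. Check isoform, species and mutation, and try another line. Full-length wild-type tau, for example, is much less sensitive than the P301S repeat domain. Even a matching sequence can fail, possibly because aggregates grow too slowly to keep up with cell division. For E46K α-synuclein fibrils passaged in mice, try a full-length E46K reporter that also carries A53T to speed aggregation.

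Weak samples may need five to seven days rather than two or three, with control tissue run alongside. If they stay negative, try a seed amplification assay or primary neurons before calling them seed-free.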